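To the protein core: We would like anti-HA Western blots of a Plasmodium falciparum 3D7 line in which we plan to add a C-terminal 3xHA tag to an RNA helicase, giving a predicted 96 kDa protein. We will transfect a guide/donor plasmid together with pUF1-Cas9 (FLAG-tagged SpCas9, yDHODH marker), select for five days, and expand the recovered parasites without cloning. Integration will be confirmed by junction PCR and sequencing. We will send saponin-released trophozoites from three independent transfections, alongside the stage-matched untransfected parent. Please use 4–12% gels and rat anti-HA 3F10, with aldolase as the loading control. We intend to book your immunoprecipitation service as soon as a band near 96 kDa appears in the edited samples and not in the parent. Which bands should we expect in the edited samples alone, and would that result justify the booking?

The edited parasites differ from the parent by two plasmids as well as the tag, so I first need to consider whether anything else could carry HA. An HA-tagged Cas9 could give a band near 160 kDa and fragments near your target, but yours carries FLAG, which 3F10 should not recognise. Nor should it detect yDHODH. Cross-reacting parasite or residual red cell proteins should also appear in the stage-matched parent.

Could the donor produce the band without integrating? It may persist as an episome, but an ordinary C-terminal tagging donor has only part of the coding sequence and no promoter for it. A full-sized product from that is very unlikely, and your junction sequencing will independently establish that the tag is in frame at the right locus.

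The five days of selection give me more to think about. That pulse enriches for plasmid uptake, and without cloning you may recover a mixture of edited and unedited parasites. Longer treatment would not necessarily improve matters, because the drug selects for keeping the marker, which a finished edit no longer needs. In any case, unedited parasites can only dilute the HA signal. They could make a blank blot inconclusive or reduce the immunoprecipitation yield, but they cannot create the positive result on which you intend to act.

I therefore expect one main band specific to the edited samples, near 96 kDa, with intensity relative to aldolase varying among the three transfections. It may run somewhat high, as Plasmodium proteins with charged or repetitive regions often do. Any fainter, smaller bands confined to those lanes would most likely be helicase fragments that retain the C terminus. I expect no Cas9 band.

With confirmed junctions and that band in independent transfections but not the parent, I would be very confident that we are detecting your tagged helicase. That result justifies the booking, so go ahead when you see it.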